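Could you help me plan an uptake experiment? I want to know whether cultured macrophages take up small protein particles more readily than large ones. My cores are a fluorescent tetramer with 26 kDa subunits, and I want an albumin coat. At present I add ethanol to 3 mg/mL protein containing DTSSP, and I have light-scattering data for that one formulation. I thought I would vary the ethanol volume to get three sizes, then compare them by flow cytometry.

Your diameters reflect how much protein clusters together as ethanol goes in. DTSSP present at that moment can enlarge particles as its dose rises, probably by bridging clusters. Ethanol ratio may have little effect, so your plan could yield three similar sizes and a false impression that uptake ignores size. Build the series around crosslinker timing and dose.

1. For the smallest cores, prepare 1 mL of 3 mg/mL protein in PBS with no DTSSP. Add 4 mL of absolute ethanol at 1 mL/min, stirring at 600 rpm at room temperature.
2. Collect at 15,000 × g for 15 minutes. Sonicate into 1 mL of amine-free buffer containing 3 mg/mL albumin.
3. Bring DTSSP to 5 mM and stir for one hour at 4 °C, fixing core and coat together.
4. Quench in 30 mM Tris, pH 7.4, for 15 minutes. Centrifuge at 20,000 × g for 30 minutes at 4 °C and sonicate into buffer. Expect roughly 200 nm, though your protein may differ.
5. For larger cores, keep ethanol at 4:1, include increasing DTSSP during desolvation, and finish identically. Molar excess per subunit is mM DTSSP times kDa, divided by mg/mL protein, so 1 mM in your starting solution is about ninefold.
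6. Calibrate with replicate batches, always including the baseline without early DTSSP. The trend comes from one protein, and no general dose curve exists. Try one lower and one higher ethanol ratio too.
7. Size everything in the same aqueous buffer, and use electron microscopy to rule out clumps.
8. Measure protein recovery. If unfixed cores redissolve, use the lowest early dose that preserves them. Confirm that a reducing gel returns monomers.
9. Give cells equal protein masses of three well-separated sizes, correcting the cytometry signal for each batch's brightness. Remember when interpreting uptake that your larger particles may also be more heavily crosslinked.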